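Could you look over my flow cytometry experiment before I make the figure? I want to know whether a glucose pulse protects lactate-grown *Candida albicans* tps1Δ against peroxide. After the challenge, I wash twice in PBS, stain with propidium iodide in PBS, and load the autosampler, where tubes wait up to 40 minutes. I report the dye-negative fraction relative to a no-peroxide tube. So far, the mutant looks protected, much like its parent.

Validate the wash and staining buffer before drawing that figure. This mutant can die in PBS within 20 minutes, probably from hypoosmotic shock, and the dye cannot tell you what killed a cell. Your ratio equals true survival multiplied by the challenged cells' survival of handling, divided by the control cells' survival of handling. Glucose or peroxide could shift that multiplier and mimic protection.

1. Split every strain and treatment among PBS, growth medium and 1 M sorbitol. Wash, stain and hold for 40 minutes.
2. Count dye-negative cells per volume with counting beads, because lysed cells vanish from percentages. Divide by the value for medium.
3. If sorbitol preserves recovery, rerun both strains with it throughout, confirming that heat-killed cells still stain.
4. Use matched prototrophs and a lower peroxide dose for the mutant, keeping that dose the same with and without glucose.

The mutant's protection may disappear or reverse. The evidence for PBS sensitivity is modest and rests on plating, so check a few samples by colony count as well.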